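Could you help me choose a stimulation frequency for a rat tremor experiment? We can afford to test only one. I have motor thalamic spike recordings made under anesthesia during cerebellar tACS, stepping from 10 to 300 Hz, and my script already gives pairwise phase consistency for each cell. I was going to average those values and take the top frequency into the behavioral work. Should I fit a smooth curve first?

Rescore the cells before fitting anything. Where cerebellar tACS works best, thalamic neurons often fire at two opposite phases, which cancel in your measure. You could end up rejecting your best frequency.

At every step, view each cell's histogram and calculate |mean(exp(iθ))| and |mean(exp(2iθ))| from its N spike phases θ. Multiplying by two merges the opposing clusters. Treat the cell as responsive if whichever is greater passes 4.2/√N, a cautious threshold. Choose your frequency from the responder counts and both tuning curves, then confirm it in awake rats, where tuning may differ.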